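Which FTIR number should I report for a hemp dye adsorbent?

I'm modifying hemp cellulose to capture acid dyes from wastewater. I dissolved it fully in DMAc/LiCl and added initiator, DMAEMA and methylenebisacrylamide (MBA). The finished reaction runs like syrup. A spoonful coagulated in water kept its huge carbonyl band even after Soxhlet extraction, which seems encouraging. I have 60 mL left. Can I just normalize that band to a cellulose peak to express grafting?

Clarify some of the remaining syrup before it touches water, and take your number from that. MBA can tie PDMAEMA into gel specks around 30 µm wide without setting the mixture. They survive Soxhlet extraction whether or not they are attached to hemp, and they can raise your reading by an order of magnitude.

Mix one volume of syrup with four of DMAc/LiCl (about 6.6 wt% LiCl). Give it ten minutes at around 1,450 × g, save the sediment, and run the liquid through 10–16 µm sintered glass. Coagulate the clear filtrate in plenty of deionized water, soak it for about five days with fresh water every second day, and dry it under vacuum to steady weight. Your relative grafting index is the intensity at 1724 cm⁻¹ divided by that at 897 cm⁻¹.

I can't say how large the error is for hemp, but comparing with your original spoonful will show you. Also wash, dry, weigh and scan the sediment. An 897 cm⁻¹ band there means you lost cellulose and the filtrate may be unrepresentative. Even clarified material can hold trapped chains, so don't claim proof of bonding.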